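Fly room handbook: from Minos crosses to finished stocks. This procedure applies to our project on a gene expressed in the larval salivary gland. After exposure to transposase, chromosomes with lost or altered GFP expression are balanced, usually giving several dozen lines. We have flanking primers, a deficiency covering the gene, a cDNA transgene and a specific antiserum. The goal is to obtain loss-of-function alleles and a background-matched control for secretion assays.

A PCR band reports only the approximate distance between two primers. A line with complete excision and intact exons may nevertheless lack protein. How commonly this occurs is unknown, so test each collection directly.

1. Confirm that antiserum signal disappears in homozygous deficiency embryos, so that staining can be trusted.
2. Stain glands from every line, homozygous or over the deficiency, with positive and null controls. This step matters most, because selecting by band size would discard small or distant lesions.
3. Subtract background from mean intensity in unsaturated images to obtain S. Compute (S_line − S_null)/(S_control − S_null), and retain lines that repeatedly fall below the control range.
4. Test complementation over the deficiency and rescue with the cDNA, since these implicate the gene.
5. Sequence the whole locus with its introns, comparing against the parental chromosome to exclude existing polymorphisms. Keep confirmed alleles even if the changes look harmless. Conservation suggests function but does not prove causation.
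6. Accept a precise excision as the control only if protein and secretion are normal, or you may be comparing two mutants.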